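In budding yeast, prolonged ndt80 arrest restores synapsis in some severe spo11 hypomorphs, mutants that make few meiotic DNA breaks. Strains that normally form only rare, partial synaptonemal complex (SC) can show at least some SC in nearly all prophase nuclei. Deleting NDT80 holds cells in prophase, so it looks like a convenient way to match stages, but it changes the phenotype being scored.

A wild-type control will not reveal this, because it synapses fully anyway. In practical experience, some alleles respond weakly or not at all, so arresting every strain equally can distort the gaps between them, and possibly their order.

The likely cause is continued break formation during the longer prophase, although existing breaks may instead gain time to engage the homolog. Either way, use unarrested cells to describe normal synapsis. The following procedure is recommended, though its accuracy in ranking alleles has not been compared with that of arrest.

1. Sporulate isogenic NDT80 diploids at one temperature, because many spo11 alleles are cold sensitive.
2. Harvest near peak SC. In the BR1919-8B background, use 15 hours at 31.5°C, 24 hours at 22°C or 30 hours at 18°C. In other backgrounds, find the peak with a time course.
3. Stain chromosome spreads for the SC protein Zip1 and for Red1, which marks prophase and roughly matches stages.
4. Score at least 100 Red1-positive nuclei per strain. Count zero or one Zip1 line as no SC, two or more as partial SC, and lines throughout as full SC.

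If you need arrest, first score your alleles both ways in replicate cultures. Confirm that arrested cells do not divide and that, in both arms, wild type forms full SC and a spo11-null does not. If both partial and full SC scores agree, arrest is acceptable for those alleles, that duration and that temperature. If they differ, rely on NDT80 cells and report arrest separately. A difference does not identify the cause, and a modest gain may simply reflect fewer early-prophase nuclei.

The synapsis rescue is established for 48-hour arrest at 18°C in BR1919-8B. Do not assume that shorter arrests, warmer temperatures or other backgrounds such as SK1 are safe.

Arrest remains right for collecting synapsed wild-type nuclei or asking whether a mutant can synapse given extra time. To compare how alleles normally synapse, keep NDT80 intact and stage nuclei by Red1.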